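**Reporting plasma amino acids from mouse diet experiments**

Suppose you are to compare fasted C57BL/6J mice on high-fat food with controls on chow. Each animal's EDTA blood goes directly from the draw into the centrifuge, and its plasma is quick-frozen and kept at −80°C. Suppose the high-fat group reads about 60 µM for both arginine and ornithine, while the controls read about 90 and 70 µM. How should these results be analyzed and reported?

The telling detail is that each tube goes straight into the centrifuge, so no whole blood is left waiting. Low arginine raises concern about handling when mouse blood has stood on ice for around two hours. Some such samples read below 20 µM arginine and above 150 µM ornithine, probably as a result of standing. Here there is neither that history nor that pattern, and the ordinary analysis applies.

1. **Review the assay controls.** Check the calibration, blanks and quality control samples as you would for any run, because every concentration depends on them.

2. **Match the results to the animal records.** Confirm diet, fasting time and sample identity, and carry over any routine notes on hemolysis. This catches labeling mistakes before they reach the statistics.

3. **Plot each mouse's values.** Show arginine and ornithine separately for both diets, so that readers can see the spread as well as the means.

4. **Keep the high-fat samples in the analysis.** Modestly reduced arginine, and ornithine roughly equal to it, occur in promptly prepared plasma from mice fed high-fat diets. Neither is grounds for rejecting a sample.

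5. **Use the concentrations as measured.** There is no delay to test, so a comparison of split draws or a repeat bleed would use more blood without answering a relevant question. Storage at −80°C is appropriate for plasma prepared this way.

6. **Run the planned comparison.** Estimate the difference between diets for each amino acid, with a confidence interval and with allowance for shared cages. The variation among animals determines how firmly you can state the difference.

7. **Write up the result.** Describe the collection, separation and storage so that others can repeat them. If the statistics support it, report that plasma arginine is modestly lower in the mice fed the high-fat diet.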